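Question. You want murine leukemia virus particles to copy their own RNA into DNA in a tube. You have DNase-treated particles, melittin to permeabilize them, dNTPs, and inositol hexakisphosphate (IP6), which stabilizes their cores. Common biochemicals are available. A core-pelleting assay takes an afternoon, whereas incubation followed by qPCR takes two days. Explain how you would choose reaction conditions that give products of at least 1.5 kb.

Model answer. The quicker assay reports that a structure survives, while the goal concerns the work it does. Work usually demands more than survival, so structural tests tend to approve conditions in which function fails. In fruit fly testes, for example, the actin cones that separate sperm can travel normally without wrapping each sperm in its own membrane.

A pelleted core is similarly incomplete evidence. Optimizing recovery would favour ever more IP6, and a shortage of long DNA might then be blamed on the particles.

What else these cores require has to be learned by experiment. In the established buffer system, they need millimolar ribonucleotides, for reasons unknown, and 1.5 kb products nearly vanish without them. ATP or CTP suffices, whereas GTP, UTP and excess IP6 preserve cores without restoring full activity.

I would combine 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, dNTPs, 6.25 µg/mL melittin, 40 µM IP6 and 6.7 mM neutralized ATP. After ten hours at 37 °C, I would judge each variation by qPCR yield and confirm long products by endpoint PCR.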